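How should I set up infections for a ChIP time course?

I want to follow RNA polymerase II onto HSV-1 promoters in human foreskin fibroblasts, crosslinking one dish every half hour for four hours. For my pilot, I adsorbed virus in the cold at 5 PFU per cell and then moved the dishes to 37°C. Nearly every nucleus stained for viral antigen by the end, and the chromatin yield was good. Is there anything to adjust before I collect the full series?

Warm the cells to 39°C instead, and keep them there. Even when HSV-1 genomes reach nuclei together, cells can begin expressing them hours apart, apparently because much of the variable delay lies inside the nucleus. Cold adsorption therefore leaves each dish a mixture of stages, and an acid wash is unlikely to help. The higher temperature narrows onset while hardly moving its median.

Also raise the dose to about 20 PFU per cell. Five infects almost everything, but twenty brings the typical cell closer behind the earliest ones.

Adsorb for an hour at 4°C, rocking every 15 minutes, and rinse once with cold PBS. Shift rapidly using warm medium, count time from that moment, and avoid cooling dishes between harvests. Rehearse with a thermometer in a spare dish. Heat affects host transcription, so crosslink matching 39°C mocks.

Support comes mostly from a heat-responsive reporter in Vero cells and is weak for late infection. Before committing, image a native viral gene's onset in individual fibroblasts at both temperatures and compare the interquartile ranges.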